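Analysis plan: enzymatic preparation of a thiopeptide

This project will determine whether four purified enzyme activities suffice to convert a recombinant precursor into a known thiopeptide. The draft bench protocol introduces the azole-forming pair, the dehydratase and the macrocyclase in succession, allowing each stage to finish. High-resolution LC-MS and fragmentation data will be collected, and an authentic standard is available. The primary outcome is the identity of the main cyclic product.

Predictions. Each reaction will first be classified by whether macrocyclase is present during dehydration, because this can decide the direction of a mass error. For the draft protocol, we will predict dehydration of every serine remaining after azole formation, with threonines as further candidates. Normally spared sites will be treated as slow until shown to be inert. Searching only for the native mass could make a sufficient enzyme set appear defective.

Schedules. We will compare three orders of addition, taking our working expectations from lactazole:

- Azoles, complete dehydration and then macrocyclase should give overdehydration, which is −18 Da for one additional site.
- Azoles followed by dehydratase and macrocyclase together may give +18 Da, as the ring closes before a slow native site reacts.
- Simultaneous addition should favor native product. This reaction will run overnight at 25 °C with 1–2 µM of each enzyme, 10 µM compatible glutamyl tRNA, its synthetase, glutamate and Mg-ATP.

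Mass accounting. In the three-stage reaction, the linear intermediate will be measured before macrocyclase is added. For precursor mass P, a azoles and d dehydrations, its mass is L = P − 20.026a − 18.011d. The neutral macrocycle mass is L minus the leader amide mass minus 18.011 Da.

Chromatograms. Every sample will be searched at the native mass and at least one water to each side, with windows of about 0.1 m/z. Adjacent 2+ species differ by 9.005. We will also extract the leader amide and approximately ±100 m/z around the quadruply charged precursor to detect stalled processing.

Assignment. Extra or absent dehydrations will be localized by MS/MS. A native assignment will require agreement with the standard in both retention time and fragmentation.

Limits. Peak areas will be treated as semiquantitative. Kinetic competition is an inference from a single pathway, and other pathways and simplified lactazole precursors can mature well with azoles installed first. Conclusions will therefore be reported separately for each schedule.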